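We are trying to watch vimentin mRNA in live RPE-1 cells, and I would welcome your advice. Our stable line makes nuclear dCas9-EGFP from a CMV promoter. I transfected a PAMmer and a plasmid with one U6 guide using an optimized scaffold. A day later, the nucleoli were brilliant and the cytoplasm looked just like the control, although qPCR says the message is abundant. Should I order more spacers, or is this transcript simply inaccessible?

Keep your spacer for now and make much more of the guide. dCas9 without guide accumulates in nucleoli, so your images suggest that protein production is outrunning one U6 cassette. A different spacer would face the same shortage, and an optimized scaffold does not guarantee enough supply.

1. Build a plasmid with six tandem cassettes. Give each its own U6 promoter, your vimentin spacer, a scaffold and a Pol III terminator. This is the change that matters most. Add a separate CMV-mCherry marker with a polyadenylation signal.

2. Use Gibson assembly with unique linkers, as repeats are difficult to synthesize. Grow the plasmid in a recombination-deficient strain and confirm that all six units remain. Prepare one-copy and three-copy versions and matching non-targeting plasmids too.

3. Reduce the protein if you can. Your present line is usable with tandem guides, but Tet-On dCas9 gives less cytoplasmic background. Begin near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until cells without guide show visible nuclei and dark cytoplasm.

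4. Transfect the plasmid and PAMmer, and image after about 24 hours. Expect only partial relocation if you omit the PAMmer.

5. For about 100 red cells per condition, compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). The value should climb with cassette number and exceed the corresponding control. If nucleoli stay bright, suspect guide supply first.

6. Check colocalization with vimentin smFISH. Test a PAM-proximal mismatch, which should weaken labeling, whereas a distal one may be tolerated. Verify that vimentin RNA and protein levels hold steady.

If you later image a scarce message, use inducible dCas9 with 24 SunTag epitopes and scFv-sfGFP, both nuclear-localized. Target three sites, each with two cassettes and its own PAMmer.

The evidence on copy number is narrow and mostly from U2OS cells. Six is not a proven optimum, so let your comparison decide for RPE-1.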